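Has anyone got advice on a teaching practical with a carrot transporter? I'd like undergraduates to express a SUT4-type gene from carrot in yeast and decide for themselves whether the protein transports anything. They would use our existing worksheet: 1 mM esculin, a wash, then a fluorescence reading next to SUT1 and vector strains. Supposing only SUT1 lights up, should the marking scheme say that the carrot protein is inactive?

That answer could reward students for declaring a working protein dead. SUT1 has high affinity, so its success at 1 mM says little about whether a low-affinity relative would be visible. Potato StSUT4 is the known example: in yeast it can match vector at 1 mM and stand well clear at 8 mM. Carrot may or may not follow suit, and results vary from lab to lab, so try it yourself before term.

Draft the worksheet around 8 mM esculin, completely dissolved in 25 mM phosphate at pH 5. Then run your three strains together at 1 and 8 mM, adding 20 mM sucrose to one set of wells, 20 mM sorbitol to another, and nothing to a third. Shake for an hour at 30 °C, wash twice, and compare fluorescence per OD600 with vector at each concentration. A carrot signal that stays blank would need a membrane localisation check and radiolabelled sucrose before anyone called it inactive.

Give the class the lowest concentration at which the carrot strain beats vector and sucrose selectively dims it.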